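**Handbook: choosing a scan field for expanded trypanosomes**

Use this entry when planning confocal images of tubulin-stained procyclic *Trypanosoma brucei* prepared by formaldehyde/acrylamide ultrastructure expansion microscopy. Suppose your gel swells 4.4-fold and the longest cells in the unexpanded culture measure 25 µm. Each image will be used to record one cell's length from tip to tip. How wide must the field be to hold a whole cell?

Multiply native length by the gel factor. That prediction falls short for lateral corset microtubule spacing, which is about a quarter wider than the scaled electron microscopy value, but you are measuring cell length, which follows the gel in this preparation.

1. Start from 25 µm, because the longest cells determine the field you need.
2. Multiply by 4.4, because length grows in proportion to the gel. This gives 110 µm.
3. Leave the usual border so that centring is quick, and set the field to 120 µm square.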